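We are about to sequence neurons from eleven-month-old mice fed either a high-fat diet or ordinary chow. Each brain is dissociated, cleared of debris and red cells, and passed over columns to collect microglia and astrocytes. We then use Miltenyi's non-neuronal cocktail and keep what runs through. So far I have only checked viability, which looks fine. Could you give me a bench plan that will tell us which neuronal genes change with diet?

A cell reaches your final tube whenever it carries too little magnetic label to be held back. That includes neurons and anything the cocktail labels poorly. Purity can be 90% or higher, but many endothelial cells or oligodendrocytes may come through, and your earlier selections are aimed at neither. If diet alters their share, you will see apparent neuronal regulation. Run this pilot first.

1. Prepare ice-cold DPBS with calcium, magnesium and 0.5% BSA.
2. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C, and take them up in 80 µL.
3. Mix in 20 µL of the biotin-antibody cocktail and leave for 5 minutes at 2–8°C.
4. Without washing, add 20 µL of anti-biotin MicroBeads and leave for 12 minutes at 2–8°C.
5. Make up to 500 µL and apply to a rinsed LS column in the magnet. Pool the flow-through with two 1 mL washes.
6. Count the cells and quantify their RNA.
7. Compare Pecam1 and Cldn5 with Map2 and Tubb3 by RT-qPCR. Also assay Olig2, Aif1 and Gfap for glia, and Kcnj8 and Rgs5 for pericytes.

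If endothelial signal persists, include 10 µL of CD31 MicroBeads at step 4. These do not target pericytes. If oligodendrocytes persist, try anti-O4 MicroBead depletion before the cocktail.

Outcomes differ between laboratories, and the CD31 benefit is not well quantified, so process a split suspension with and without those beads. Ct(Cldn5) − Ct(Map2) should increase, each cycle meaning roughly half the relative endothelial signal. If contamination remains, titrate the beads while tracking neuronal recovery.

Be ready for anything from a few tens of thousands of cells to several hundred thousand or more. If RNA falls short of about 100 ng, prepare every sample from both diets with one low-input method, such as 3′-end sequencing with unique molecular identifiers. Rare transcripts may still go undetected.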